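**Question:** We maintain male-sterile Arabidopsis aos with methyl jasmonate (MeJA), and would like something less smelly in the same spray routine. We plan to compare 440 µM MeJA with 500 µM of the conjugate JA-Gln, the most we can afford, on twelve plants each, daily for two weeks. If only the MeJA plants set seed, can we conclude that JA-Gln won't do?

**Best answer:** You are treating the outside of a closed structure to get a response within it. Anything that can't get through will look inert, so such tests mislead when failure is taken as a measure of the molecule's own activity.

That is a real trap with aos. Even the active hormone JA-Ile barely restores fertility when sprayed, probably because it doesn't reach the anthers in closed buds. A conjugate's failure therefore says nothing about its activity unless JA-Ile, applied identically, rescues.

Your question, though, is whether this spray, at your highest affordable dose, gives you seed. JA-Gln may well be shut out, but excluded and inactive compounds leave the seed packet equally empty. Run the comparison as planned and count siliques. If only MeJA works, reject the JA-Gln spray and keep using MeJA.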